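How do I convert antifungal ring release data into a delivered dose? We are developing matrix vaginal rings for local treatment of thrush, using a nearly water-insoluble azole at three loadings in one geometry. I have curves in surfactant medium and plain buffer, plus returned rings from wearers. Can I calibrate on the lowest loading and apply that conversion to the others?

Measure residual drug in worn rings at every loading, and calibrate each separately. Divide its fitted sink rate constants by (1 + γ), adjusting γ until predicted release equals the mean mass lost during wear.

A single conversion can badly overestimate the stronger rings. With under a millilitre of fluid available, an insoluble drug may reach saturation despite absorption, so delivery plateaus while sink curves keep separating. Coinciding buffer curves are a warning, although the vessel itself may simply be saturated. Support comes from one steroid product, so check whether your own losses level off.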